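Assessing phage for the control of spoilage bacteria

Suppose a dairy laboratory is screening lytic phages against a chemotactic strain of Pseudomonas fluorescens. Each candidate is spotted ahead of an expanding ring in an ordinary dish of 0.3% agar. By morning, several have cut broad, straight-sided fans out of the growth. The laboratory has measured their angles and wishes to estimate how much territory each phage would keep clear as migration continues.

A region emptied of bacteria retains the attractant they would have consumed. This reserve pulls neighboring fronts toward it, so a fan can widen, narrow and finally close. The phage may persist at the junction, traveling with the front while clearing only a thin trail. Early angles can therefore greatly overstate lasting control.

Measure the outcome over a longer distance. Use hosts passaged from the leading edge until their speed is stable. Start them in the corner of a 24-cm plate, with phage about 2 cm ahead and mineral oil on top to prevent drying. Photograph for about two days, locate the front by subtracting successive images, and plot the gap along it. A steady state requires both constant width and equal infection and front speeds.

Simulation is no shortcut unless it treats nutrient and attractant separately and divides latency into roughly (mean/standard deviation)² stages. Simpler models can miss closure too.

The evidence comes from few phage-host pairs on uniform agar and excludes resistance evolution. Test each new pair directly, across several phage doses.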